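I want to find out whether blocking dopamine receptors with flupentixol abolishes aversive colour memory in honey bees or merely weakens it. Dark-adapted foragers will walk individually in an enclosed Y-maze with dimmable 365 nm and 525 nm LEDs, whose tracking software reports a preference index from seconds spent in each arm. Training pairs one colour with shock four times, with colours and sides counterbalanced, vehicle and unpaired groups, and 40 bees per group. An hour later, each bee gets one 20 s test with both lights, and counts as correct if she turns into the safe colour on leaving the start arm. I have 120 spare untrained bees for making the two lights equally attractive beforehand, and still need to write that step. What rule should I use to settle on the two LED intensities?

My memory score is a single first turn, but the software reports seconds spent in each arm. Dimming the LEDs until that index reads zero would be easy, and could balance the wrong behaviour. The first turn depends on how the lights look from the junction, whereas dwell time also reflects walking speed, lingering near an LED and adaptation inside the arm. A dark-adapted bee could head for UV nearly every time and still divide her time evenly. Equal photon flux would not solve this, since UV and green need not drive phototaxis equally.

Counterbalancing stops a colour bias from masquerading as learning, but it cannot restore sensitivity. If almost everyone turns toward UV, bees with UV safe score near ceiling and those with green safe near floor, averaging about half. A weakened memory could then look abolished, which is exactly the distinction I care about. The unpaired groups would expose the problem only after I had spent the animals.

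The spare bees also lack the history my test bees will have. Four rounds of light and shock, followed by an hour of waiting, could shift their attraction without any association forming. I can cover that by giving the spares vehicle and unpaired training, then the same hour under the same lighting. Flupentixol might itself alter phototaxis, but that is for drug-treated unpaired bees to reveal, since all groups need identical lights.

Numbers limit how finely I can tune. Each bee gives one independent first choice, and retesting would change her adaptation and experience. Twenty bees leave an uncertainty of over twenty percentage points, so picking whichever small batch lands nearest half would mostly select noise. Fitting one curve through all 120 should locate the balance to within roughly ten points of choice probability. I am fairly confident that is enough to avoid a serious floor or ceiling.

So my rule is to use the intensities at which half the bees turn first toward UV in the actual 20 s test. I will fix green at a level that reliably draws bees out, test 60 prepared spares across widely spaced UV settings with sides balanced, and concentrate the other 60 around the apparent crossing. I will then fit first choice against log UV intensity and lock in the 50% point.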